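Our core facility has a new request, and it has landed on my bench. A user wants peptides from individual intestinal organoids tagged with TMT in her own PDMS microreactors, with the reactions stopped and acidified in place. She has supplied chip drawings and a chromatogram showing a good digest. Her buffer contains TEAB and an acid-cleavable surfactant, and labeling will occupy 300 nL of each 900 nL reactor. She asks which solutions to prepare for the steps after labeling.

I would normally hand over our hydroxylamine, but following it with formic acid inside PDMS risks bubbles and discolored, darker channels. A blocked reactor could cost her an organoid. I'll ask her to prepare 200 mM Tris at pH 8 and 10% formic acid. Tris inactivates the remaining tag and avoids the problem without any change to her TEAB.

Once labeling has run for an hour, she needs one third of the reaction volume in Tris, so 100 nL, for 50 mM. I must underline the one-hour incubation with shaking, as a habitual 15-minute quench could end before the reactor has mixed. An equal volume of acid, 400 nL, then makes 5%, and the 800 nL total fits. Her surfactant calls for 55 minutes at 40 °C before we pool and clean up on C18.

I should tell her that these conditions are workable but not necessarily optimal. We'll inspect a spare chip for clarity after each addition and, separately, spike unlabeled peptide into a quenched reactor. If it gets tagged, I'll extend the quench.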